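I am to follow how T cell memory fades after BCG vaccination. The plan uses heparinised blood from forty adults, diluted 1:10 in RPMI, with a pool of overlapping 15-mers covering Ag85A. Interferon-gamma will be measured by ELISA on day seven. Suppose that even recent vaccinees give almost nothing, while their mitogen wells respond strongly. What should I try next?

I notice that something added once is expected to last through a long stay in a biologically active mixture. Enzymes keep working during such waits, so the starting material dwindles. Mouse blood left on ice for two hours can lose most of its arginine, probably to an enzyme still active in the tube.

My vulnerable material is the stimulus. Blood proteases may cut up the peptides while dividing T cells still need them, and I would mistake a weak signal for weak memory. The mitogen only shows that the cells can respond.

Peptide pools that work overnight can give little or nothing in week-long whole blood, probably through degradation, so I'll try recombinant Ag85A at 5 µg/mL, keeping endotoxin below about 0.1 EU/mL in the well. Simply adding more peptide is untested. Labs report mixed results, so I'll first run both formats, overnight and for seven days, in vaccinated and unexposed donors. Peptide responses that appear only overnight would implicate the format. In that case I'll use protein for the long cultures and save the pool for ELISpot.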